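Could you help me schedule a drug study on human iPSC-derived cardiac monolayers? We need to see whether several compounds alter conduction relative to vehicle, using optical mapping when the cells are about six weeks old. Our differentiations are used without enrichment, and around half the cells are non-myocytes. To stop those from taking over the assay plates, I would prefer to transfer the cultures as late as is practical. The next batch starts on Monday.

Make the transfer early, and let the cells reach six weeks in the assay plates. A late move is appealing for limiting overgrowth, but in mixed cultures older than about 20 days, dissociated myocytes often fail to knit back into an even sheet. The resulting slowing and dropped beats resemble drug effects.

1. Choose one day between 12 and 18, after coordinated beating begins, and use it for every treatment. Day 15 allows some slack.
2. Release the cells with TrypLE for about 5 minutes at 37°C, and plate on Matrigel in RPMI/B27 containing 10 µM Y-27632.
3. Feed them in place until day 42, which comfortably exceeds the 10 days needed for recovery. Keep some original wells as age-matched references.
4. Before dosing, require 1:1 capture and continuous wavefronts at 60 and 100 bpm, and compare velocity with the references. Good staining cannot replace this check.

This timing has been examined in very few lines. If yours is untested, run a pilot with transfers on days 14, 18 and 24, all mapped at six weeks.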